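A needle prick and a moment's handling activate neurons in a mouse's amygdala. If researchers tag active cells too soon after an injection, even saline controls collect extra labelled neurons, and the response to painful formalin stands out less than it should.

Cells lacking the enzyme EZH2 also make a misleading zero. They retain more histone methylation than cells given dead enzyme, possibly because a related enzyme compensates, so weak variants are undervalued. Both baselines already contain some of the change being sought.

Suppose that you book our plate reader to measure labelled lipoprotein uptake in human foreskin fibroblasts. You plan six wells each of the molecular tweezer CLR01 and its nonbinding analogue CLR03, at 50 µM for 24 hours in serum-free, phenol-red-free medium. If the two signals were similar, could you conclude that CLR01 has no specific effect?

Your CLR03 wells stand where the saline mice and enzyme-free cells stood. If they lose signal for their own reasons, a real effect disappears in the comparison. Similar readings could mean inhibition in one set of wells and injury in the other, so the conclusion wouldn't follow.

In these conditions, CLR03 reduces MTT viability above 16.7 µM, while CLR01 spares it through 50 µM. We ask users to establish each compound's tolerated range by MTT and nuclear counts, with a cutoff such as 90% of vehicle. Test specificity within both ranges, typically at 5 and 15 µM. Keep your 50 µM CLR01 wells, but read them against vehicle, with a parallel viability plate.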